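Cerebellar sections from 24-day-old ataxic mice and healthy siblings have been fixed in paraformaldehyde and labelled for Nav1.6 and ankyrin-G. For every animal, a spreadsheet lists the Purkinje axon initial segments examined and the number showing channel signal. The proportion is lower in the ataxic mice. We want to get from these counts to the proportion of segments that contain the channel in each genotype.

Restain using glyoxal and a better antibody before inferring any reduction. The reason follows from how a positive count arises.

A segment scores positive when it contains channel and that channel is detected. Ignoring false positives, the observed fraction is f = p × d, where p is the true fraction and d is the detection probability. The observed mutant-to-control ratio is therefore the true ratio multiplied by d(mutant)/d(control).

Weak antibodies lower d, as can paraformaldehyde, probably by masking epitopes. Neither matched handling nor blinding forces d to be equal across genotypes. A deficit can thus appear when p is nearly one in both. The remedy is to push d towards one:

1. Perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Postfix in this overnight.
2. Give one night each in 10% and 30% sucrose, freeze in OCT and cut at 20 µm.
3. Rehydrate and block for at least two hours in 0.1 M phosphate buffer containing 10% goat serum and 0.3% Triton X-100.
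4. Add anti-Kv1.2 and an anti-Nav1.6 selected and titrated on controls, in blocking buffer, overnight at room temperature.
5. Wash three times for ten minutes, apply secondaries for two hours, repeat the washes and mount.

The denominator must consist of Purkinje segments found independently of the channel. Abundant granule layer ankyrin-G makes that difficult, so use the surrounding Kv1.2-positive pinceau, visible by postnatal day 17, and confirm its presence in both groups. Compute 100 × Nav1.6-positive segments / Kv1.2-identified segments per animal.

Because control p is close to one, control f estimates control d. If it falls well short, improve the stain first. Nav1.2 should be undetectable.

Glyoxal's separate effect on d is unknown, and isolating it requires holding antibody and landmark fixed. Finally, p describes only presence. Equal values do not imply equal amounts, and function must be tested by recording.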